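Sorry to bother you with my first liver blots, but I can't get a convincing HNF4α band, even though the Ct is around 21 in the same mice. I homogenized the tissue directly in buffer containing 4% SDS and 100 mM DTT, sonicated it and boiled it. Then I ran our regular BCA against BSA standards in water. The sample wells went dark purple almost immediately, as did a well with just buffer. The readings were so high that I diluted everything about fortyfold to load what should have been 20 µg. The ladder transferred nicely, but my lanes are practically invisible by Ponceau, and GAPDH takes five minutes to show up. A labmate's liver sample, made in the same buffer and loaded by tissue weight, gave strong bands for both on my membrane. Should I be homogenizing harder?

No, your homogenization is probably fine, and you're simply loading far too little protein. DTT reduces the copper in the BCA reagent just as protein does, which is why buffer alone turned purple. That inflated your readings, and the fortyfold dilution explains the faint Ponceau and GAPDH.

1. Go back to your undiluted lysates, warming them to redissolve any SDS. If you diluted everything, prepare fresh tissue at about 50 mg per mL of buffer.
2. Load by tissue weight, as your labmate did. Liver yields roughly 150 to 200 µg of protein per mg, so 0.15 mg of tissue gives about 25 µg. That is 3 µL of a 50 mg/mL homogenate, topped up with loading buffer.
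3. Run your labmate's sample alongside, and check that the Ponceau staining is comparable before probing. HNF4α should appear at around 50 to 55 kDa.

For measured concentrations, use an assay that tolerates both SDS and reductant, such as RC DC, or compare lanes on a Coomassie gel. Subtracting the buffer blank won't rescue the old readings, and ordinary Bradford is upset by SDS.

Next time, lyse without DTT, take an aliquot for BCA with standards in matching buffer, and then add DTT to the rest before boiling.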